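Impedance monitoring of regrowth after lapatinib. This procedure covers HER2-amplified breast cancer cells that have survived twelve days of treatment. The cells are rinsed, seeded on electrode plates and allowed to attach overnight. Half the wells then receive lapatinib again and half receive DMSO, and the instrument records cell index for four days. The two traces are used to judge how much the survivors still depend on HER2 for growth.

1. Seed companion plates with identical rinsing. HER2 may stay inhibited in fresh medium, so overlapping traces could mean that both arms are inhibited. Impedance cannot distinguish this from independence.
2. Blot phosphorylated and total HER2 at dosing and readout, and on washout days 0, 1, 3, 7 and 15. This is the decisive check, since the sparse evidence from other inhibitors cannot predict your timing. ERK and AKT are unsuitable substitutes because other receptors can reactivate them.
3. Include parental cells and survivors kept on drug to set the scale. Calculate recovery as (washed − on-drug)/(parental − on-drug), using phospho/total ratios.
4. Repeat the recording as soon as HER2 recovers, because longer waits let tolerance fade. Run parental, on-drug and freshly rinsed cells alongside for comparison.
5. Report change from time zero as well as the ratio to DMSO. Growth-rate correction cannot rescue an inhibited control, because it uses the same wells.
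6. Label DMSO traces "inhibitor-free medium" and mention possible continuing suppression unless the blots show recovery, since rinsing alone does not establish a drug holiday.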